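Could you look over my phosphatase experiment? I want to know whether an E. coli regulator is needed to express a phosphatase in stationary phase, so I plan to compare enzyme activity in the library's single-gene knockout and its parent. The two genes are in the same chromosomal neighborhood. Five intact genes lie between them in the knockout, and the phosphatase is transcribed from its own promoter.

Your comparison is suitable. A regulator knockout misleads when its deletion also takes out the promoter or start of an adjacent target, since that damage can mimic lost regulation. Here, five intact genes intervene and the phosphatase has its own promoter, so the deletion ends before any DNA the target needs.

Harvest independent cultures at the same growth stage and normalize activity to total protein. Include an unrelated knockout carrying the same cassette, and read a drop specific to the regulator mutant as evidence of dependence. Use the library strain as planned.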